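Can a procedure manufacture what it seems to reveal?

Restoring copper and zinc to the enzyme SOD1 can also oxidise its cysteines, unnoticed by activity tests. That change may be what stops it aggregating, although the bound metals get the credit.

In DNA footprinting, reactions meant to cut at guanine and adenine also cut at the thymine substitute aminoallyl-dU, by an unknown mechanism. The added gel bands can be mistaken for exposed guanines. Both procedures reach beyond their targets.

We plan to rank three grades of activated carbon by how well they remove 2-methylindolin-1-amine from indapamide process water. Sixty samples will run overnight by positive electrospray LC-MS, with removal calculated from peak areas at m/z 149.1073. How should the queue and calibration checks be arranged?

Again, a reactive step meets a vulnerable molecule, so some may be recorded as something else.

| Part | SOD1 | DNA | Here |
|---|---|---|---|
| Step | Metal loading | Cleavage | Probably electrospray |
| Vulnerable group | Cysteine | Modified base | Aminoindoline |
| Error | Protection overstated | Protection understated | Residual amine missed |

All three carbons could seem to remove everything, and drifting conversion could distort their ranking.

Settle the ion before the queue. On limited evidence, this amine appears mainly as [M+H−2H]⁺, so start with 147.0917, supported by the weak 149.1073, and confirm with fresh standard. Identify by retention time, since protonated 2-methylindol-1-amine, its degradant, also gives 147.0917. Then interleave the grades and repeat spiked process water throughout the night, checking that response and ion ratio hold across concentrations and run order.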